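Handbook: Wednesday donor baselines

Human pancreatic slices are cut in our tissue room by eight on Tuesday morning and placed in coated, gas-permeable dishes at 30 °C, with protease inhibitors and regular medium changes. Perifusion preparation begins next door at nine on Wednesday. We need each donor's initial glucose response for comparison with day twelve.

Baselines read low when slices have just been cut or, probably, shipped. These have already spent a day in oxygenated culture on site, so proceed on schedule.

1. Shake for 60–90 minutes and flush for 90 minutes in 37 °C Krebs buffer with 3 mM glucose to stabilize secretion.
2. Apply 3, 16.7 and 3 mM glucose, followed by 30 mM KCl, to test responsiveness.
3. Normalize each fraction to average basal insulin and record the curve area. Use it unadjusted as that donor's reference, because no further rest is called for.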